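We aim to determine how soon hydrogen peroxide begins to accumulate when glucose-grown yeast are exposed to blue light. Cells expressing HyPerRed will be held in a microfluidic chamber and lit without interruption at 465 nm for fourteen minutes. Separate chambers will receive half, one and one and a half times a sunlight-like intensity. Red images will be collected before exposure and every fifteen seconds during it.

Onset will be judged against a reference probe, because raw fluorescence may never rise. We predict about two minutes at baseline followed by steady fading, with the highest intensity giving the lowest curve. Continuing bleaching can mask the sensor's limited brightening, so even the flat period may conceal oxidation. Its duration is sparsely documented and will be checked on our system.

Each intensity will include cells expressing the peroxide-insensitive C199S variant, acquired on the same schedule with the same settings. Median fluorescence per cell will be divided by its pre-exposure value to give f. The primary outcome will be R(t) = f_sensor(t)/mean[f_C199S(t)], with a separate denominator for every frame and intensity.

We will read onset as the start of a sustained rise in R above 1, when the sensor begins retaining more fluorescence than the reference. We expect larger R under stronger light. Figures will show mean R, its uncertainty and both uncorrected curves. Probes will be compared using per-cell f values, by Mann–Whitney test if skewed. The outcome is relative and presumes that both probes bleach equally.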